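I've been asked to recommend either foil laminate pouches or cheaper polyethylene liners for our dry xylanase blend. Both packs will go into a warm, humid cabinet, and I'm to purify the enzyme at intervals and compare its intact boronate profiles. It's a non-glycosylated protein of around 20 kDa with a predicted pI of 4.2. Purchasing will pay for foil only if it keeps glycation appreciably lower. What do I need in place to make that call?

Above all, I need the bound peak to reflect glycation. My default would be 250 mM ammonium acetate with MgCl2, but for one protein much like ours, either that strength or the magnesium boosts binding of unstressed material. The excess likely isn't glycated. If ours behaves similarly, both packs could look poor and I could misjudge what foil buys us.

I'll start at 100 mM ammonium acetate, pH 8.6, with no magnesium, where that protein loses little of its glycated form to the flow-through. Anything weaker gives unrepeatable separations. I'll elute with 400 mM sorbitol in the same buffer and wash with 100 mM acetic acid.

I can't assume our enzyme matches, so I'll first run frozen starting material and a heated portion in duplicate at 100 and 250 mM. I want the control down to a few percent, with the heated portion reliably well above it. A stubbornly high control or a vanished gap would send both fractions to intact mass spectrometry.

Once the buffer passes, I'll recommend foil only if its samples rise appreciably less above the control than the polyethylene samples do.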